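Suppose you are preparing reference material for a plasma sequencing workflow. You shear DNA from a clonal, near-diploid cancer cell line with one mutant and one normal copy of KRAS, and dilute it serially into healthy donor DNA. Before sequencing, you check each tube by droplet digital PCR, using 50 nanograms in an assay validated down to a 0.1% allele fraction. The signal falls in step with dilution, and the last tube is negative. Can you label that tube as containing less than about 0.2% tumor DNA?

A digital PCR result describes just one locus. In a patient, that matters, because the DNA reaching the blood may not carry the mutation found in the biopsy, or the assay may fail to see it. Negative plasma can then hold substantial tumor DNA, and you would judge its genome-wide signal against a floor measured from healthy and low-burden samples.

But look at what went into our tube. All the tumor DNA came from one clone with a known genotype. Every tumor genome brought one mutant copy, and the earlier tubes show that the assay detects it. Here, the locus really does represent the whole.

So do the ordinary arithmetic. One of two alleles is mutant, which makes tumor fraction twice the allele fraction, and a limit of 0.1% becomes about 0.2%. Did we load enough? Fifty nanograms at roughly 300 copies per nanogram gives 15,000 copies, so we would expect 15 mutants at the limit. Drawing none would be extraordinarily unlikely. Write "below approximately 0.2%" on the tube and carry on.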